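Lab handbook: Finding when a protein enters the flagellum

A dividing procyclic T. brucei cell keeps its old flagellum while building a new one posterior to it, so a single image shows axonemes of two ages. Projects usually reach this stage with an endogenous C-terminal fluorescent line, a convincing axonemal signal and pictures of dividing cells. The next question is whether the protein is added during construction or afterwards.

Tag both ends, in separate lines, before interpreting equally bright flagella.

1. Preserve the native 3′ UTR in the N-terminal line. C-terminal tagging can erase a preference for old flagella without altering localisation, perhaps through UTR replacement or disrupted binding. Its frequency of doing so is unknown.
2. Use mNeonGreen throughout, because slow fluorophores mimic late addition.
3. Calculate new-to-old ratios of background-corrected signal per micrometre, since lengths differ.
4. Infer addition during construction only if both lines give about one. Resolve disagreement by antibody staining of untagged cells, because either tag can mislead.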